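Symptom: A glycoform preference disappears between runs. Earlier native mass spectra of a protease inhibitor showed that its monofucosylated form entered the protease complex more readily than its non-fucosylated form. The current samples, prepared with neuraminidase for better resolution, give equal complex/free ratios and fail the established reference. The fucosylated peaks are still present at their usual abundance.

Rejecting these runs could discard correct measurements, since an untreated reference can overpredict binding after digestion. Fucose may act through sialylated glycan tips and lose its influence while remaining attached.

Test untreated and fully desialylated aliquots with one substoichiometric protease dose, in at least three independent experiments. Divide the monofucosylated complex/free intensity ratio by the matching non-fucosylated ratio. Let the two forms share a reference only where this quotient and its uncertainty fall within tolerance around one. Repeat for every protein and variant, because some, including alpha-1-antichymotrypsin, keep their preferences after desialylation.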